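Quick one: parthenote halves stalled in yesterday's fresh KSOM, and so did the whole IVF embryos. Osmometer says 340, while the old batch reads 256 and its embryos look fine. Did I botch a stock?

Quite possibly, either in a stock or when making up the final volume. KSOM should read about 256 mOsm/kg, as your old batch does, and 340 is high enough to stall early embryos. Since the whole IVF embryos stopped too, there's no reason to blame activation or splitting. Discard the new medium, keeping a sample to test.

The reading is about a third too high, which points to too little water or too much of a major component. Making up to 75 ml instead of 100 would account for it almost exactly, as would about one and a half times the intended NaCl. Doubling the bicarbonate would add only around 45 mOsm/kg, and the minor ingredients would need to be wildly off. Check your notes against 95 mM NaCl (5.55 g/l) and 25 mM sodium bicarbonate (2.10 g/l).

The quickest test is to remix a few milliliters from the same stocks and measure it. If it reads near 256, the stocks are fine and the slip was in the mixing. If it's high again, dilute each stock to its working strength in water and measure it separately, starting with the one containing NaCl. That salt alone should give roughly 175 mOsm/kg. If your 340 came from a culture dish, read the bottle first, because a normal bottle would mean evaporation, and the fix is full oil cover and a filled incubator water pan.

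I wouldn't dilute the bad batch, since the proportions will still be wrong if one component is at fault. Remake it, confirm about 250 to 265, and equilibrate it overnight, or use commercial KSOM if you're short of time. Meanwhile, wash the stalled embryos into equilibrated old medium. Some may resume, but leave them out of your data. It's worth testing each new batch on a few spare embryos while you still have some of the previous one.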